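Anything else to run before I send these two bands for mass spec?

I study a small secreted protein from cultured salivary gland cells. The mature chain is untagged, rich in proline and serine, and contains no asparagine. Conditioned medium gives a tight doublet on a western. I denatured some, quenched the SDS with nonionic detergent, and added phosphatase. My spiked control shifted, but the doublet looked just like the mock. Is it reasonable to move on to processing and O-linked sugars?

Yes, go ahead. The time to hold off is when the protein has N-glycans. Those doublets can survive phosphatase, despite a working control, yet merge when PNGase F is used first. N-glycans attach to asparagine, and your chain has none, so that extra digest would tell you nothing.

Cleavage and O-glycosylation are sensible next candidates. Enrich the protein, excise the bands separately, and ask the facility to compare their termini and modifications. Keep phosphate in the database search, since your blot cannot exclude resistant sites or sites that don't affect migration.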